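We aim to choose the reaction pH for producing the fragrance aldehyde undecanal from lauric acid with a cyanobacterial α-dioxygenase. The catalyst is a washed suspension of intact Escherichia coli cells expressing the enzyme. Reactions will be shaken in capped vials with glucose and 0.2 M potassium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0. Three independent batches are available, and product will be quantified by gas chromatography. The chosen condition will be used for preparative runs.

Buffer choice can distort a pH profile when a purified α-dioxygenase is directly exposed to phosphate or certain sulfonate buffers. That situation calls for separate acetate, Tris and glycine buffers, compared at matched pH. Here the enzyme is inside intact cells, which can convert fatty acids in phosphate at this strength, probably because they regulate their internal phosphate. The phosphate series will therefore be used as proposed.

1. Each buffer will be adjusted at the reaction temperature. Every batch will be divided among all five pH values at equal cell density, with the same substrate, glucose, liquid volume, headspace and shaking speed.

2. Cell-free vials and cells carrying the empty vector will establish the background. Samples spiked with undecanal will establish extraction recovery.

3. Whole vials will be extracted at several early times and at the intended harvest time, so that repeated opening does not release product. The final pH will be read in parallel vials.

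4. Extracts will be injected in random order. Undecanal will be quantified against a calibration curve with an internal standard. Undecanol will also be monitored, because the host can reduce aldehydes.

5. The initial rate will be the slope of the linear part of the time course divided by cell dry mass. Percentage yield will be 100 times the moles of undecanal at harvest divided by the moles of lauric acid supplied.

6. Yield will be analysed with pH as a factor and batch as a block. We will show individual batches alongside means and confidence intervals.

7. The pH with the highest yield will be selected and confirmed at preparative scale. If neighbouring values are indistinguishable, we will take the middle of that plateau.

The result will be reported as the best medium pH for this cell suspension, since it reflects substrate uptake and cell physiology as well as catalysis.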